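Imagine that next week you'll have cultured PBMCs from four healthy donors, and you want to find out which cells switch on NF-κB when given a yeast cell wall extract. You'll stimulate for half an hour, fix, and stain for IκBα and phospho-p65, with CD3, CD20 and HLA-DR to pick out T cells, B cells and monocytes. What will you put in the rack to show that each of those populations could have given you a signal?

Many of you will say PMA plus ionomycin, because you expect PMA on its own to leave lots of T cells behind. It doesn't. Give these cultures 50 nM PMA for half an hour and essentially the whole T cell peak moves. IκBα goes down, and phosphorylation of p65 at S529 and S536 goes up. The whole B cell peak moves too. PMA turns on protein kinase C, which sits upstream of IκB kinase. You learned the two-drug recipe for things like IL-2, where you also need calcium and NFAT, and there it still applies.

Now, what about the monocytes in that tube? You won't see a robust shift, and the explanation is unsettled. Give them LPS, though, and they respond strongly, while the T and B cells stay put at this time point.

So set out three 200 μL control tubes per donor, all for 30 minutes at 37°C. Vehicle gives each lineage its own baseline. Read your T and B cell positives from 50 nM PMA alone, and read your monocyte positive from 100 ng/mL ultrapure LPS.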